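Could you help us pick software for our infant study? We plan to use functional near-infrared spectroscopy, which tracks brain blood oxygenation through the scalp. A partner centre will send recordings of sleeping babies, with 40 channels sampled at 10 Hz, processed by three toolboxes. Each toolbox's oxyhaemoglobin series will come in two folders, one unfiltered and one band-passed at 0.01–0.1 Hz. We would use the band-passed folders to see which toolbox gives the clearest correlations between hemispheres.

Establish what each folder contains before ranking anything. In the ABIDE I fMRI release, one pipeline, NIAK, supplies "filtered" regional series without global signal regression that were never band-passed, unlike its three counterparts. Should one of your toolboxes do likewise, it would retain heartbeat and breathing signals that the others suppress, distorting your ranking.

1. For a few babies, subtract each toolbox's unfiltered series from its filtered series, channel by channel. A largest absolute difference of zero means the setting had no effect.
2. Plot both power spectra at your 10 Hz sampling rate. Look for a sharp decline above 0.1 Hz, since identical files could both be filtered.
3. Where only the filtered version declines, accept it. Confirm any exception across babies.
4. If an exception is filtered in both folders, compare filtered series everywhere. If it is filtered in neither, compare unfiltered series everywhere. Should you need band-passed data, first try running one filter yourself over all the unfiltered series.

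Filtering's small effect on network contrast in ABIDE I is no guide at your sampling speed. Measure the toolbox differences before and after matching, and choose from the matched results.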